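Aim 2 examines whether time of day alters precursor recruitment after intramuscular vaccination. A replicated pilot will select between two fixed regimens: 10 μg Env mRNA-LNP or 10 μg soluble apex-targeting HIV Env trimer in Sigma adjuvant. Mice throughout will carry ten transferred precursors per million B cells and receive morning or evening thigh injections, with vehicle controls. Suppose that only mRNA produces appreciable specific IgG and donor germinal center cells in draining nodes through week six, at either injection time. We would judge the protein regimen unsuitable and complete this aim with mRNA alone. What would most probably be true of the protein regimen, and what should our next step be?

My first thought is that ten precursors per million is a demanding test, and a soluble trimer could miss them through low avidity. But that explains only the absent donor germinal center cells. The host has its own repertoire, so the lack of specific IgG suggests that the regimen barely primed anything.

Could a good response have been overlooked? Thigh injections can drain to iliac as well as inguinal nodes, but sampling the wrong node would not erase serum antibody. Six weeks allows for a slow response, and both injection times failed. The mRNA arm shows that the transferred cells are viable and recruitable and that the assays can detect a response.

That leaves the protein as delivered. A modest dose of heavily glycosylated trimer in an oil-in-water adjuvant may prime poorly from muscle, and the pilot cannot separate this from a poor batch or formulation. The same protein could well work subcutaneously, intraperitoneally, with boosting or with another adjuvant. Calling the immunogen incapable of engaging these precursors would therefore go too far.

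Does that uncertainty change the decision? The aim concerns time of day after intramuscular vaccination, and the pilot chooses between two fixed regimens. Rescuing the protein through another route or formulation would answer a different question. A clock effect measured with mRNA might reflect antigen expression or innate sensing of the particles, but it would still be a real effect on recruitment by that vaccine.

Most probably, then, the protein regimen is too weakly immunogenic at this dose, by this route and in this adjuvant, although I am less sure which of those is responsible. Judging it unsuitable for this aim is justified. The next step is to run the morning versus evening comparison with mRNA alone, as planned.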